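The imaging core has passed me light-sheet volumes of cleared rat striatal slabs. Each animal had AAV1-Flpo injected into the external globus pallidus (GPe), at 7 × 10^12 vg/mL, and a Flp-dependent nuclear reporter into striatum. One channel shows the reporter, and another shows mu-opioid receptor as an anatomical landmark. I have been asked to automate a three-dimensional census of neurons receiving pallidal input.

These nuclei can acquire Flpo transsynaptically or retrogradely, so simply totaling them could mix GPe's targets with its inputs. Targets apparently predominate at this titer, although the return pathway is enormous. That finding is not consistent across labs and needs testing here. I will request reference brains with labeled GPe terminals, which favor matrix, and with a conventional retrograde tracer, which marks both compartments evenly. Then I will segment receptor-rich striosomes and equal-volume matrix shells within reporter coverage. If matrix/(matrix + striosome) moves well away from the tracer's value toward the terminals', anterograde spread is supported.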